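To find out who is polluting a city, chemists divide its airborne carbon among sources using marker compounds. Leave gas combustion off the list, and garbage burning can get substantially more blame with hardly any change in fit, probably because their shared markers must be assigned somewhere.

Something similar troubles microscopes that scan molecules line by line. A moving molecule looks ragged, and software that assumes it kept still reports exaggerated tilts and wrong shapes. Denied the true explanation, a model uses whichever ones it has.

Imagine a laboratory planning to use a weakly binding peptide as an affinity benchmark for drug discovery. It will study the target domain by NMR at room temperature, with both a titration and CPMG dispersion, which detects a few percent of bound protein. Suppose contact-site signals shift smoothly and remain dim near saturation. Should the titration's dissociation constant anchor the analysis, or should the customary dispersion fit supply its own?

The customary fit settles one matter in advance: signals decay equally fast in free and bound protein. Any real difference must then be disguised as something else. Dim signals hint that the complex switches among conformations, hastening decay, as can happen even with a short peptide. That switching is the unlisted gas, or the unacknowledged movement, and the bound fraction is what gets distorted.

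Here the fraction happens to be pushed down. The dissociation constant can emerge roughly tenfold too large, with perfectly good chemical shift changes, flattering every drug candidate compared with it. The evidence comes from one domain, so that size is only a possibility.

The titration should be the anchor. Check that the dimness goes beyond broadening from peptide coming and going; recovery on warming would support an exchange origin. Then fix the bound fraction from the titration's constant and the sample concentrations, and fit dispersion at two magnetic fields, giving the bound state its own adjustable decay rate, R2.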